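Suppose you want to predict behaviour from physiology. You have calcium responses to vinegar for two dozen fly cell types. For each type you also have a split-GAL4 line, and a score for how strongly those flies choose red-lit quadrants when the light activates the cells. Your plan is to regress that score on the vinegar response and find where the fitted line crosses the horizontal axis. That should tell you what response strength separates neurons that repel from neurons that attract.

Before fitting anything, ask what score a neuron with no effect would get. It need not be zero. Flies with enhancerless split-GAL4 halves and the effector can seek out red light, and that preference would be folded into every point on your graph. A constant offset leaves the slope alone, but it moves the crossing point, which is exactly what you wanted. Cells sitting on the axis could be driving avoidance.

You therefore need the empty split driver crossed to the same effector, tested in among the experimental groups with identical rearing, retinal and illumination. Don't borrow a conventional empty GAL4 baseline, because those flies can be indifferent while the split controls are attracted. Don't borrow another lab's number either, since there is too little evidence for a standard value.

Now plot ΔPI, each line's mean preference index minus the control mean, and fit that. Carry the control's uncertainty into the crossing point, remembering that all the points share it. Without those control flies, you can describe a trend, but you cannot say where repulsion ends.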